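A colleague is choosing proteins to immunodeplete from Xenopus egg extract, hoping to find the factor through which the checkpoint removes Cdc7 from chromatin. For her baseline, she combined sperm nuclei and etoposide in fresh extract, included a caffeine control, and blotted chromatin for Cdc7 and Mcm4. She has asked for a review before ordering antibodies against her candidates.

The factor she seeks may not exist. Simultaneous addition traps topoisomerase II on decondensing sperm, restricts nuclear growth and reduces Cdc7 binding without checkpoint involvement. Even caffeine rescue of Mcm4 would not justify her search, because Cdc7 is usually in surplus and losing hyperphosphorylation probably requires this artefact together with checkpoint-driven dephosphorylation. Before ordering, she should repeat the baseline with etoposide added after nuclei form, around 30 minutes in. Since laboratories report differing outcomes, she should run her original schedule alongside, checking nuclear size and whether caffeine restores Cdc7 itself.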